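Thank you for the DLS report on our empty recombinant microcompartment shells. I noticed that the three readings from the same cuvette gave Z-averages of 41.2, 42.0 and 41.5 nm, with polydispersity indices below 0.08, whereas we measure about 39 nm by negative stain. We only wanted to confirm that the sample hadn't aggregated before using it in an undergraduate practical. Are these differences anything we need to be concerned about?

No, those differences are entirely normal, and the results show no sign of aggregation. Your three readings average 41.6 nm and all lie within about 1% of that value, which is good repeatability for DLS. They don't climb steadily from run to run, and polydispersity indices below 0.08 indicate a narrow size distribution. Large particles scatter so strongly that appreciable aggregation would usually push up both the Z-average and the polydispersity.

A diameter 2 to 3 nm above the negative stain value is also what you would expect. DLS measures the hydrodynamic size in solution, including associated water and any flexible tags or loops, and it is weighted towards the larger particles in the population. In negative stain, you are measuring the visible outline of a dried shell. The two methods agree well here, so you can use the sample without further testing.

Until the practical, keep the shells in the same buffer under your usual storage conditions, and avoid introducing a new freezing or concentration step. Dividing the stock into one aliquot per group, with a couple of spares, will protect it from repeated handling. You might also give the students both sets of measurements, since explaining the difference would make a good discussion question.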